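Ammonium acetate and cyanoborohydride turn the ketones in river organic matter into amines that a mass spectrometer can pick out. I read that a large excess labels almost as poorly as too little, for reasons unknown, so a feeble spectrum doesn't say which way to adjust.

Bacterial extract for making protein is similar. Ultrasound is needed to break the cells, but twice the best energy leaves a less active extract, possibly by releasing interfering debris. In both cases the treatment that creates the product reduces it when overdone.

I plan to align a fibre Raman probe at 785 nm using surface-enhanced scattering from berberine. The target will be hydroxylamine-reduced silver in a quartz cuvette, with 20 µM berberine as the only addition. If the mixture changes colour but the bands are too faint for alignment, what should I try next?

My instinct is to add more, but berberine is also my processing agent, like the reductant or the ultrasound, and such agents can overshoot. Here it builds the silver aggregates that amplify its spectrum. A faint result could have me condemning a sound probe or colloid.

The reading only tells me to look in both directions. The known behaviour of this mixture tells me to go down: signal peaks sharply near 1 µM, is several times weaker at 10–100 µM, and vanishes at 0.1 µM. Colour change is no reassurance, because overdosed silver aggregates too, and a monolayer estimate is too loose to help. I'll add one volume of 20 µM stock to nineteen of fresh colloid, measure immediately, and look for a stronger extinction band near 700 nm than the original mixture gives.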